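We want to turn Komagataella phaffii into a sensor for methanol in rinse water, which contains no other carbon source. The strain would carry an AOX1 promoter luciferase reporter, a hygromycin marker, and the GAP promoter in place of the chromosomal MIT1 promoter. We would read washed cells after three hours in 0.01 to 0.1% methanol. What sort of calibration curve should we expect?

Repression by sugar or ethanol often troubles AOX1 reporters, but your samples contain neither. However, you are rewiring a component whose own abundance responds to the thing being measured. Uncoupling such a relay from its input can both weaken the output and distort its dependence on dose.

Mit1 is that relay. Methanol normally raises its expression steeply, whereas GAP-driven supply can drop. Expect a dimmer signal and an abnormal curve, which could make this yeast seem a worse sensor than it is.

A lone GAP-driven MIT1 underexpresses AOX1 and DAS, slows growth on methanol and delays formaldehyde clearance. A second copy repairs growth without repairing the concentration response, so leave the native promoter in your sensor. If you still want to evaluate the swap, compare one and two verified copies with the native strain, tracking formaldehyde as well. Measure MIT1, AOX1 and DAS transcripts after two to three hours in 0, 0.01, 0.1 and 1% methanol, looking for the native peak in AOX1 and DAS near 0.1%.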